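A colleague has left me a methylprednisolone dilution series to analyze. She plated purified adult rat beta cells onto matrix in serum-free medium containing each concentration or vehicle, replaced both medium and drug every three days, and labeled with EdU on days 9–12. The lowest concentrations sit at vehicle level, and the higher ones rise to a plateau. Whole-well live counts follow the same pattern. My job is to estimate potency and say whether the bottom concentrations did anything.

The steroid was already in the plating medium, so every concentration reached the cells on day 0. That is the date I need when I see flat values from a twelve-day culture. Had the cells waited until around day 6 for their first dose, they might have lost the ability to respond while looking perfectly well. Here there was no wait, and continued exposure sustains recruitment through the period she labeled. I can treat this as an ordinary concentration response.

I'll average replicate wells within each preparation and fit a four-parameter logistic curve to the labeled fraction against log concentration, using vehicle to help define the bottom. After checking the residuals, I'll summarize log EC50 across preparations and convert the estimate and its confidence interval back to concentration. The live counts will go beside the curve, since they show whether cell number followed DNA synthesis.

For the lowest concentrations, I'll report no detectable stimulation under these conditions, with intervals around their differences from vehicle. Her schedule gives me no reason to request a repeat.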